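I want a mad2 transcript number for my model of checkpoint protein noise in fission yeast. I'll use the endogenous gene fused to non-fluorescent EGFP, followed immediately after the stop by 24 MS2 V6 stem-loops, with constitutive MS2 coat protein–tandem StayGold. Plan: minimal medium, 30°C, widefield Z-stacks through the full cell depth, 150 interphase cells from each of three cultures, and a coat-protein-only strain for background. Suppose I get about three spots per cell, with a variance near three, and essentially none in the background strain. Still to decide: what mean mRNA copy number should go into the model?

Use a mean of about three mad2 mRNAs per interphase cell. Across 450 cells, the sampling error is roughly 0.08, although the spread among the three culture means is the better uncertainty to report. The blank control shows that spots depend on the tag, and a variance near the mean fits approximately Poisson counts.

Could coat-bound loops be slowing decay or lingering as fragments? That is chiefly a problem with older, high-affinity arrays. V6 has weaker binding and wider loop spacing so that it degrades along with the message, making substantial inflation unlikely in these unstressed cells. A few copies is also typical of a weakly expressed fission yeast gene, so three goes in without correction.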